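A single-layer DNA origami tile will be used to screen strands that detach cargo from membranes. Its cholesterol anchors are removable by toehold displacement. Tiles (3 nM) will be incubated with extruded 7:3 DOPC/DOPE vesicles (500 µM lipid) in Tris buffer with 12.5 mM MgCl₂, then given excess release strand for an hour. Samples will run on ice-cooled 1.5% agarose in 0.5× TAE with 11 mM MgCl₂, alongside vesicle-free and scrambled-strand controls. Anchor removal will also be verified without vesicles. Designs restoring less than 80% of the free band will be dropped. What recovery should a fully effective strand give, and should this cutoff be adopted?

The free band measures tiles that have left the vesicles, so its recovery depends on both removing the cholesterol and having nothing else hold the tile there. An hour with excess strand is reasonable for an accessible toehold, and your vesicle-free verification will expose designs that simply cannot displace the anchor. The scrambled strand covers nonspecific release. Cooling the gel should not freeze these lipids either, since both melt well below zero.

The magnesium is harder to dismiss. DOPC and DOPE have no net charge, but divalent cations can bridge their phosphates to DNA, especially when little monovalent salt competes, though labs report mixed results on whether this keeps origami on vesicles. A flat tile offers a large face for many weak contacts, and cholesterol will have held that face close to the membrane. With 12.5 mM magnesium in the incubation and 11 mM in the gel, a tile could lose every anchor and still stay in the well with the vesicles. Adsorption may be modest on these fluid membranes, but even a quarter of the tiles staying behind would make a perfect strand fail your cutoff.

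None of your controls measures that loss. The vesicle-free samples have no membrane to stick to, and the scrambled sample keeps its anchors. Good displacement in solution with poor recovery from vesicles would look like an inaccessible toehold, and you might discard a working design. So the expected recovery cannot be calculated from these conditions or assumed to be 100%.

I would hold off on the cutoff and first run tiles whose anchors have already been removed, with and without vesicles, through the same incubation and gel. Their free-band ratio estimates the best recovery a strand could give. If it is near complete, adopt 80% of that reference. If it is substantially lower, add monovalent salt and reduce magnesium, matching the gel conditions as far as practical, until the stripped tiles run freely as an intact band. Then screen in that buffer, scoring against the same reference.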